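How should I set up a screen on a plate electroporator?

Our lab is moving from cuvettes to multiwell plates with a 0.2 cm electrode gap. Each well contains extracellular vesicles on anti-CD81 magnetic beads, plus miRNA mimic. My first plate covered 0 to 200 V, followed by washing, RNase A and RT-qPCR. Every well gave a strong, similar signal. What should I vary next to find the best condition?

The usual move is to wash harder and keep adjusting pulses, but that leaves the likely source of your flat plate in place. Antibody beads adsorb mimic in wells just as they do in cuvettes, and some of that duplex withstands RNase. Modest loading disappears against it, while repeated washing sheds vesicles.

Change the order of addition instead.

1. Prepare the bead suspension at half its final volume and block it with poly(A) carrier, 25 µg/mL, for five minutes on the bench. This is the step that matters most.
2. Without removing the carrier, top up with buffer and bring the mimic to 10 ng/µL.
3. Assign wells to 0, 200 and 600 V, provided the instrument and plate allow it. These correspond to 0, 1 and 3 kV/cm, and stopping at 1 may miss better loading. Keep pulses short and check buffer-only wells for arcing.
4. Clean up all wells identically, and compare each with blocked zero-volt wells.

Treat these numbers as provisional for plates. Include unblocked zero-volt wells to see whether background really falls. If your reverse transcription uses poly(A) tailing, check its compatibility with the carrier first.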